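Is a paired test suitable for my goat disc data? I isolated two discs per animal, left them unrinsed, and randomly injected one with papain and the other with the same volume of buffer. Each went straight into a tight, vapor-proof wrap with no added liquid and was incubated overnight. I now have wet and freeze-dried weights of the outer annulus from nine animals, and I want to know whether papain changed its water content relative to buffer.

Yes, use the paired test. Trouble arises when discs sit in medium, where control annulus may soak up water and make treated tissue seem dehydrated. That effect is not found in every laboratory, so check it against same-animal day 0 discs in any future bath culture.

Your wrapped discs had no outside liquid to draw on, which rules out that explanation. Compute 100 × (wet − dry)/wet for every sample, take papain minus buffer within each goat, and present the average difference and its confidence interval as the enzyme's effect.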